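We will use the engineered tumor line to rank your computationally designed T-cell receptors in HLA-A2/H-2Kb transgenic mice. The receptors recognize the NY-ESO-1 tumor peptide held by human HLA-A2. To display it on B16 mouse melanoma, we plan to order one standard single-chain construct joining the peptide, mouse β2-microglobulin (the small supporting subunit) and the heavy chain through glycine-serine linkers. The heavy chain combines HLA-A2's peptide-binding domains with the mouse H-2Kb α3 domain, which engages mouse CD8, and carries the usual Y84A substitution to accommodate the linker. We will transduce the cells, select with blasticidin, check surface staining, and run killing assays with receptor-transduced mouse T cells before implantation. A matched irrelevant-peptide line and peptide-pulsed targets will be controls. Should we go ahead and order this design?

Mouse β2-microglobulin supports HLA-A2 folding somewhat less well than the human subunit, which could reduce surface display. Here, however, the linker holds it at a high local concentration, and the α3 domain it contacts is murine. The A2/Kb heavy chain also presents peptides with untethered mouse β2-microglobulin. That precedent, though, involves an intact groove holding a free peptide. Our construct also removes Tyr84 and runs a linker out past it. Does the weaker pairing still suffice then? With only one design on order, the whole receptor ranking depends on the answer.

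One could argue either way, and the trouble emerged only when these chimeras were tested experimentally. Trimers using mouse β2-microglobulin with either Y84A or a disulfide trap can fail to stimulate even a proven receptor. A version with human β2-microglobulin, native Y84 and H74L tends to be recognized. That guidance rests on little evidence, and destabilization by the mouse subunit is merely suspected, since the groove changes could be responsible instead.

We should switch the order to that human β2-microglobulin version, for both the NY-ESO-1 and irrelevant peptides, with moderate confidence that it will work. Before comparing designs, confirm that an established receptor kills the new line as well as recognizing pulsed targets. Since the human subunit may be foreign to these hosts, also check that engineered tumors grow like parental B16.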